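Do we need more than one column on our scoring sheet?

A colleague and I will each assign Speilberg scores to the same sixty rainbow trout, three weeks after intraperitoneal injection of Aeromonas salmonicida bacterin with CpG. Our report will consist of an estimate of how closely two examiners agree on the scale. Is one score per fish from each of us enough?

Best answer: Score every fish independently, without seeing each other's sheets, and then compare the paired scores, for example with weighted kappa.

Extra observations matter when low Speilberg scores are used to call a vaccine well tolerated. The scale mainly grades adhesions, and most trout given your formulation have fluid-distended abdomens at three weeks despite scoring low. Your report concerns agreement between examiners and draws no conclusion about safety, so it needs no further endpoint. Go ahead with one score per fish from each of you.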